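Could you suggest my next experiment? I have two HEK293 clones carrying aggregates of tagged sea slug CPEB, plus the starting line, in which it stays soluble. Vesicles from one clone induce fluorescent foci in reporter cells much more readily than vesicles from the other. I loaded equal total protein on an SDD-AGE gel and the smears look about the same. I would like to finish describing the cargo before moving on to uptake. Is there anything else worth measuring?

Yes, measure the small oligomers. SDD-AGE retains only what survives SDS and separates short assemblies badly, so your matching smears could conceal quite different cargo. You need to link neighboring subunits covalently before they meet detergent.

Prepare vesicles from all three lines. The starting line is essential because its vesicles may give a diffuse cross-linked smear, possibly through tight packing, while its lysate shows only monomer. Without those vesicles, you could mistake that background for aggregation.

1. Resuspend the unlysed vesicles in PBS, avoiding Tris and other amines. Equalize CPEB itself, since its share of total protein may vary severalfold. Reserve untreated portions to check loading and a vesicle marker.
2. Add 5 µL of fresh 0.015% glutaraldehyde to 10 µL of vesicles, giving 0.005%, and hold at 37°C for 15 minutes. For CPEB, try doses on either side and keep one that reveals oligomers without producing multimers in the soluble lysate.
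3. Stop the reaction with 1 µL of 1 M Tris-HCl, pH 8.
4. Denature in SDS sample buffer, separate on a 4–12% Bis-Tris gel, wet-transfer to PVDF, and probe for your tag. Leave the gel top attached, as large multimers stay there.
5. Divide each band's apparent mass by the monomer's to estimate subunit number. Across independent harvests, compare the shares of lane signal in monomer, distinct oligomers, and larger species.

Also cross-link 10 µg of total protein from each donor lysate, remembering that similar lysates can accompany different vesicles. Sonicate a spare vesicle aliquot before cross-linking, too. Bands that persist are less likely to result from confinement.

Read the patterns comparatively, because incomplete linking understates size, partners can shift bands, and long polymers go unresolved. Your agarose gel remains useful for SDS resistance. Evidence that small oligomers seed better is thin, so count particles to see whether your stronger clone simply releases more vesicles.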